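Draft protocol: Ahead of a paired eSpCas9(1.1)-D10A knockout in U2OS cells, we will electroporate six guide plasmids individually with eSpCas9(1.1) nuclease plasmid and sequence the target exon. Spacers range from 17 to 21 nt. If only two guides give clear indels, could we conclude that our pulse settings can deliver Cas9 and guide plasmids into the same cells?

Comments: This readout needs more than delivery, and added requirements create false negatives, much as biotin tagging of a protein's neighbours misses those that accept the tag poorly. Indeed, the four quiet guides might work well in nickase pairs, possibly because those need no RuvC cutting.

That misleads only when a conclusion rests on the negatives. Yours rests on the positives: targeted indels require both plasmids in one cell, and overlooked guides cannot undo that. You could draw the conclusion, so proceed as drafted.

1. Electroporate the six guides and a non-targeting control, each with nuclease.
2. Sequence the exon.
3. Accept reproducible indels above background as evidence of co-delivery.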